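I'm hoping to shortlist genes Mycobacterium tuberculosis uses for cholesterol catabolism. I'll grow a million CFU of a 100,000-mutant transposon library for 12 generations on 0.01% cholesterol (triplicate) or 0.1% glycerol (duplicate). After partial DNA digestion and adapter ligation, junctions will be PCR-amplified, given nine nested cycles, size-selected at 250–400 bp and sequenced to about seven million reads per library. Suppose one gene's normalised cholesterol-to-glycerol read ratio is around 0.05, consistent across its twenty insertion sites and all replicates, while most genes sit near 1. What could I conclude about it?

Your read counts stand in for mutant abundance, so the first thing to weigh is whether digestion, PCR and size selection could create this difference. They do favour some junctions, but each junction has the same sequence in both conditions, so most of that bias cancels in the ratio. What remains would have to depress twenty different junctions about twentyfold, only on cholesterol and in every replicate, while sparing most other genes. That is very unlikely.

Chance loss is no better an explanation. Your inoculum averages ten cells per mutant, which makes single sites noisy, but twenty sites represent roughly 200 founders per culture. At average depth, you would be comparing roughly 1,400 reads with 70, which is ample.

The remaining limit is what the defect means. A mutant can fail on cholesterol because it cannot import or degrade it, or because it cannot handle products such as propionyl-CoA. An insertion can also affect a downstream gene in the same operon. These possibilities affect the eventual assignment of function, but all point to a locus you want on your list.

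You can conclude that disrupting this gene substantially reduces fitness on cholesterol relative to glycerol, making it a strong candidate for cholesterol utilisation. A ratio of 0.05 means about 4.3 fewer doublings over twelve generations, or roughly 64% of the normal growth rate if the mutants grow normally on glycerol. Shortlist it, and use a deletion with complementation to confirm the gene before assigning it a catabolic step.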